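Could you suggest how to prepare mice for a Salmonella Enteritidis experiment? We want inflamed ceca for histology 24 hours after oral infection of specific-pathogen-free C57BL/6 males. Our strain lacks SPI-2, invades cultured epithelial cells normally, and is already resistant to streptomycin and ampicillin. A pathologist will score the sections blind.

Most people would ask whether the mutant can still invade, but your cell culture result answers that.

I'd think harder about clearing the resident flora. Drugs that open the gut equally well leave different communities behind, so an incoming organism can reach the same numbers and get a very different reception.

Your readout is that reception, and the wrong preparation could give you ceca full of bacteria with little to score. With SPI-2-deficient Typhimurium, the customary streptomycin can leave mice barely inflamed at 24 hours despite intact SPI-1. Ampicillin gives around 100-fold more fecal lipocalin-2, through an unknown trigger. For Enteritidis, I can only suspect the same.

Since your strain tolerates both drugs, pilot them side by side. Gavage once with either 25 mg streptomycin or 20 mg ampicillin sodium salt in 50 µL sterile water, and infect 24 hours later with 5 × 10^7 CFU. Lipocalin-2 should be low before infection. Adopt ampicillin throughout if it more reliably brings day-one values well above 200 ng/g, with histology to match.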